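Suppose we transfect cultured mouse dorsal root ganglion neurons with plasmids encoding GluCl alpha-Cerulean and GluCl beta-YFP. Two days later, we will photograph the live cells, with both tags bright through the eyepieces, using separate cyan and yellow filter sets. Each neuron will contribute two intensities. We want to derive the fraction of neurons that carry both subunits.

Each intensity is background plus tag fluorescence plus any bleed-through. Classification becomes difficult when tag signal approaches background, as in fixed ganglia after dual short-CAG AAV9 delivery of GluCl. These transfected cells are bright, so ordinary thresholds work.

Estimate background from untransfected neurons and bleed-through from single-plasmid cultures, then correct and threshold each colour. The required fraction is the number positive in both colours divided by all neurons scored. Anti-GFP and the shared RNAscope eGFP probe each recognise both tags, losing the distinction we need. Count with native Cerulean and YFP fluorescence.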